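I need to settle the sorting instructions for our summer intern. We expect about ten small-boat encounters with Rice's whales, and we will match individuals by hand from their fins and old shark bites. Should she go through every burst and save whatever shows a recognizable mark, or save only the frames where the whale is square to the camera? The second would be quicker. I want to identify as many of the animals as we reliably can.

The first option is worth her time. On these whales, the pits left by cookiecutter bites can show clearly in an oblique shot, and a plain-finned animal may offer little else to go on. The square-on rule exists to protect fin outlines from foreshortening. Applied to scars, it throws out usable evidence.

So her test will be whether she can read a feature, whatever the angle or range. Frames too blurred, remote, or partial to show detail can go. I'll have her record one grade for focus and contrast, and a separate fin grade that also counts angle and obstruction. Otherwise a crisp scar picture could be written off for its badly presented fin. She must look at the marks whatever the grades say.

Saving generously mustn't loosen our matching. Two of us have to agree, one feature has to be conspicuous, and a plain fin calls for multiple body marks.

I'll tell her to save everything readable and file each whale's best left and right views from several angles.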